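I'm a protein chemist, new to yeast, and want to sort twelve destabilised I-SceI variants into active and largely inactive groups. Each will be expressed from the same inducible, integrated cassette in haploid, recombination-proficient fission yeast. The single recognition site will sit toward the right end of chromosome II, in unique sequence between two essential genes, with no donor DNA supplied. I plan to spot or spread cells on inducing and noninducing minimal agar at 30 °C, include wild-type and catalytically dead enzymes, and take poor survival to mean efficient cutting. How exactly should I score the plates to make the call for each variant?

Survival reports cutting only if a break usually kills, so I want to check the escape routes. Fission yeast spends most of its cycle in G2 and can repair from a sister chromatid, but that restores the site, and an efficient enzyme will cut again or cut both sisters. A weak enzyme may be tolerated, which suits a coarse classification. There is no homologue or donor, and unique flanking sequence makes annealing between repeats unlikely. Essential genes on both sides should prevent survival by losing the chromosome end or making a large deletion. Mutagenic end joining can destroy the site, but should give only a small minority of survivors.

Induction may be slow, particularly with a thiamine-repressed promoter, so doomed cells could divide several times first. That would leave haze in a dense spot, which makes me prefer counting separate colonies. I see no reason to abandon the assay.

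I would grow cells under noninducing conditions, wash them, and spread equal volumes on both media, aiming for about 200 cells per plate and also plating tenfold and hundredfold more. Use three independent cultures per strain. After about five days at 30 °C, count colonies above one fixed size, say 0.5 mm, ignoring pinpoints. Divide the inducing count by the noninducing count, correcting for dilution, then divide by the same ratio for the dead enzyme.

As working cutoffs, I would call a variant active at 10 percent relative survival or less, and largely inactive at 50 percent or more with colonies resembling the dead control. Anything between, or uniformly small colonies, indicates partial activity. These cutoffs require wild type to fall clearly below 10 percent and the dead enzyme to plate about equally on both media. With those controls behaving, I'm fairly confident you can go ahead as planned, reading each call as activity in cells at 30 °C.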